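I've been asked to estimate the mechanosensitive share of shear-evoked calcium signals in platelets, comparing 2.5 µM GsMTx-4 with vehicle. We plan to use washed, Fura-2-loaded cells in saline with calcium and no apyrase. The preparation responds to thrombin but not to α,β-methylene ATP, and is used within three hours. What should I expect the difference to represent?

I'll be naming a contribution after whatever one inhibitor removes. That overcounts whenever the inhibitor also weakens a second contributor, as when catalase, added to remove honey's peroxide, also blunts its antibacterial methylglyoxal.

The second contributor has to be working, though. This dose of GsMTx-4 cuts calcium responses through the ATP-gated channel P2X1 by about 40%, which matters in whole blood, where P2X1 helps thrombi grow. Without apyrase, released ATP desensitises it, and our cells' silence to α,β-methylene ATP confirms that there's no P2X1 response left to lose.

So I expect a smaller signal if mechanosensitive channels contribute, with none of the drop due to P2X1. I'll run the two solvent-matched arms and report 100 × (1 − drug/vehicle) as the GsMTx-4-sensitive percentage.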